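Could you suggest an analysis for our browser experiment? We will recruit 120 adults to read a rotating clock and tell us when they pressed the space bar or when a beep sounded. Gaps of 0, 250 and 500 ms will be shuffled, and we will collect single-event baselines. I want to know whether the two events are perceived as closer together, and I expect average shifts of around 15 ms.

Averages cannot settle that, because reporting the wrong event on just 3% of 500 ms trials would produce your 15 ms. Plot everyone's untrimmed responses, looking for a cluster at the other event with no counterpart on the opposite side. Then compare baseline-only, false-report and causal-inference binding models by AIC, one participant at a time. Expect false reports to fit about a fifth best, probably through confusion of the events. That model can win a pooled fit despite describing a minority. Present your results both including and excluding those participants.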